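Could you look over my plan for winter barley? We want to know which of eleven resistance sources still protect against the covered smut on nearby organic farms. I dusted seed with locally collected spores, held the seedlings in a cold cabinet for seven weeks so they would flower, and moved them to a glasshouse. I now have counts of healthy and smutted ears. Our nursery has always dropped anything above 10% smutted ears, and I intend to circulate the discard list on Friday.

Hold the list, because your nursery's cutoff may mean something different indoors. In wheat common bunt, long constant chilling followed by glasshouse growth can make lines fail that hold up outside, even while the checks look normal. That evidence is limited and does not establish the same effect in barley, so check it directly.

1. Treat all eleven sources, plus susceptible and resistant checks, with the spore batch you used indoors.
2. Sow outside in autumn in at least two randomized blocks, with about 140 plants per plot, and repeat next season.
3. Calculate 100 × smutted ears / total ears. Distrust passes if the susceptible check is poorly infected.
4. Drop sources only when they repeatedly exceed your cutoff in the field.
5. Compare indoor and outdoor verdicts for each source. Similar rankings are not enough, and a single correction factor cannot handle sources that respond differently.

Meanwhile, use your counts to spot strong resistance, and mark the failures as unconfirmed. Keep any source that fails only indoors, flag it as possibly environment-sensitive, and pair it with other effective resistance.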